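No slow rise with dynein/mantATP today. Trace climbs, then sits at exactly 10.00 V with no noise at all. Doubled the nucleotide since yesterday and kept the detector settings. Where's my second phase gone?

Your second phase is almost certainly above the top of the recording range. A noiseless line at exactly 10.00 V means the input is saturated, whereas a real plateau would still be noisy. Doubling the mantATP raised the fluorescence from free nucleotide, so the fast rise now hits the ceiling and hides whatever follows.

Leave your brightest, fully reacted mixture in the cell and lower the photomultiplier voltage until it reads about 6 to 7 V. Then take fresh shots, recording for at least five half-lives of the slow phase. For a concentration series, set the voltage at the highest mantATP concentration and keep it there so that amplitudes are comparable. Repeating yesterday's concentration at the new setting will link the two days. Today's clipped traces need repeating, as even their fast phase will fit unreliably.

If the trace is on scale but the slow rise is hard to see against the extra background, average five to ten shots. You can also excite tryptophan at about 290 nm and collect mant emission through a 400 nm long-pass filter, which favors bound nucleotide, though you will need to reset the voltage.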